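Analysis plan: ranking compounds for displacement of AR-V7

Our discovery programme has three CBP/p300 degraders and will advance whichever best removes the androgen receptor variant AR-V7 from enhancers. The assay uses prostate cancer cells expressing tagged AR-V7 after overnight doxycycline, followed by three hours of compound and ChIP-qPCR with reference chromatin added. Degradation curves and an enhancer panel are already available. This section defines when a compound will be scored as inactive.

No compound will be scored until its cultures contain as much nuclear AR-V7 as vehicle cultures. Short exposure to a CBP/p300 degrader can increase output from a doxycycline-driven construct. An effective compound could therefore look inactive, because additional molecules compensate for each binding less well. Reference chromatin cannot remove this bias. The increase has been documented in just one line, and the concealment is inferred, so we will test every compound directly.

We will quantify nuclear tag by immunoblot on the assay's own timetable. Wherever a compound shifts the level, we will vary doxycycline in its presence until the vehicle level is restored. Each compound may thus have its own inducer concentration. Aliquots from the ChIP harvest will confirm both the match and CBP/p300 loss.

Ranking will use the treated-to-vehicle signal ratio at enhancers rich in CBP/p300 before induction, with cofactor-poor sites reported separately. Mismatched samples will be rerun. We will not rescale them by band intensity, since saturation or cooperativity can break the proportionality between protein and signal.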